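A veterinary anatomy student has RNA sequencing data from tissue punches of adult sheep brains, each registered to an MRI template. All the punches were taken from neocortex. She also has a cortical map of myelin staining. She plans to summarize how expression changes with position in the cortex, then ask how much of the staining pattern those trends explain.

1. When does fitting expression gradients on cortex alone waste information?

It does so when noncortical samples are available but discarded. Their contrasts with cortex can help partial least squares (PLS) find brain-wide axes that better explain cortical maps.

2. Is she wasting any?

No. Every punch is neocortical, so she has no other structures to retain.

3. How should she proceed?

She should continue as planned, fitting PLS of expression against standardized coordinates and cross-validating the component count. She can then regress parcel-averaged staining on the scores, checking against spatial nulls and coordinates alone.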